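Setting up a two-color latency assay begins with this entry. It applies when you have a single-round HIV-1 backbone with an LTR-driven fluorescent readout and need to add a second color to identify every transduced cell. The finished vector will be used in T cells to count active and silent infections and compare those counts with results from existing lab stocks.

Most people first put the marker cassette into env to spare nef. That position is within the tat/rev intron and can create false latency by depleting Tat and Rev.

1. Insert it downstream of both second coding exons instead, because protecting Tat and Rev outweighs keeping Nef. Inactivate env separately.
2. Titrate every stock and compare silent fractions at the same total infection, because higher doses lower them.
3. Check spliced tat/rev RNA against the parent in parallel transfections, because experience differs among labs and your backbone may be an exception.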